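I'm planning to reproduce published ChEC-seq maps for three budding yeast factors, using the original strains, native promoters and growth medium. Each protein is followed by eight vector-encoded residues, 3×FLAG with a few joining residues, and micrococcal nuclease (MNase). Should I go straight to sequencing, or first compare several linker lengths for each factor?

Spurious binding from overexpression is a common fear, but you're using native promoters.

Any assay that needs something beyond the activity can conceal positives, and yours needs bound factors to cut. Your eight residues caught my eye, because a linker that short can silence a fusion, probably by stranding MNase away from DNA, and needn't give crisper or directional cuts.

However, your epitope also lies between factor and nuclease, bringing the total to about 33. That's the standard working arrangement, so go straight ahead without a linker series. Directionality is better sought through the tagged terminus anyway. As usual, call sites and orientation from cuts about 30 seconds after calcium, and require independent support for late peaks with poor motifs.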